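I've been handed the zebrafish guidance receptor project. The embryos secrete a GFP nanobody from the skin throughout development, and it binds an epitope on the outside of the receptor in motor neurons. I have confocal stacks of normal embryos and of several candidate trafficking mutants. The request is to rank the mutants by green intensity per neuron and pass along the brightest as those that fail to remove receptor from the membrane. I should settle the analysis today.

First I must find where normal neurons keep their green signal. I'll sum punctate and diffuse fluorescence separately, then check the puncta against an endosome marker. Nanobody is always available and rides inward with receptor, so endosomes can outshine the membrane despite acidity and degradation. Brightness would then record past surface exposure. If that pool dominates, I should expect uptake mutants to be dimmer, with fewer puncta, and picking the brightest would discard them. I'll score intensity and puncta separately, then check expression and nanobody secretion in the dim candidates.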